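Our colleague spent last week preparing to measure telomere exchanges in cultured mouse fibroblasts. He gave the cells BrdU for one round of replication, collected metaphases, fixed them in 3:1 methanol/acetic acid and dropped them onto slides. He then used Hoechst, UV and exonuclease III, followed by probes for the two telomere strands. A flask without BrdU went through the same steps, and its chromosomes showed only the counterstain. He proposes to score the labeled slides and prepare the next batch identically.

**Review:** He can proceed on both counts. Fixation deserves a look in any strand-specific hybridization, because the readout assumes that only BrdU-containing DNA is digested. That assumption can fail when tissue is squashed in 45% acetic acid. A few minutes of exposure can make probes bind without any BrdU, probably through breaks that admit the exonuclease to either strand. Such squashes call for 13% acetic acid/4% formaldehyde.

These slides, however, are conventional methanol/acetic acid spreads of cultured cells, and the experience with squashes does not count against them. More decisively, his fully processed unlabeled cells had no probe signal. Had fixation been exposing targets independently of BrdU, it would have shown there. Changing fixatives would mean reworking a sound preparation for no expected gain.

He should code the slides, select well-spread metaphases, and confirm that the two probes normally occupy opposite sisters. He can then count ends where both probes are split between sisters and divide by the number of scorable ends. The next batch should keep the same fixation and its own unlabeled flask.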